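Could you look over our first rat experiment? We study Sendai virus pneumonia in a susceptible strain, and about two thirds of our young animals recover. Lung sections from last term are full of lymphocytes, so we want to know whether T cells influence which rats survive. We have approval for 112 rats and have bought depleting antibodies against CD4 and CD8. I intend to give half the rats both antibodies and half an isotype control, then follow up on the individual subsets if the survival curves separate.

T cells can injure tissue and restrain one another as well as clear virus, so an animal left with one subset can do worse than an animal left with neither. Your two curves could therefore overlap even if losing either subset alone is dangerous. The most useful change is to include the single depletions now.

1. Randomize 25 rats each to isotype, anti-CD4, anti-CD8 and both antibodies, and run them concurrently. Use the remaining twelve to confirm depletion in the lung and check that untargeted subsets keep their numbers.

2. Decide what you need to detect. These groups give about 80% power for a fall from two thirds surviving to one fifth. A fall to two fifths needs 70–80 per group.

3. Weigh daily, maintain depletion through recovery, and measure lung virus at about three weeks. Early loads can miss delayed clearance, although late loads describe only survivors.

4. Compare each depletion with control by log-rank test at 0.05/3. Compare the combined group with each single group too, correcting for those tests.

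5. From the surviving proportions, estimate the interaction as S(both) − S(anti-CD4) − S(anti-CD8) + S(control). For its approximate standard error, add S(1−S)/n over the four groups and take the square root.

6. If a single depletion is worse than the combined one, replicate it and score lung injury alongside virus. More injury without more virus suggests immune damage. Measure early IgG and circulating interferon gamma before naming a mechanism, since CD4 depletion can lower both.

7. Continue if any depletion moves survival either way. If only weight recovery or clearance changes, pursue a role in resolving disease. Stop only when all three confidence intervals exclude effects you care about.

Evidence for this reversal comes from one immunodeficient mouse model, and several others do not show it. Compare survival, weight recovery and late virus across all four groups to learn how your rats behave.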